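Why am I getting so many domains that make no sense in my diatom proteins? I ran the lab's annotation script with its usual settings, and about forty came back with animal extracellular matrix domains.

My best bet is that many are real domains with misleading names. Families such as von Willebrand factor A, fasciclin, EGF-like and fibronectin type III are best known from animals but occur much more widely, and diatoms have many secreted and adhesive proteins. Forty in a whole proteome would not be surprising.

The possibilities, likeliest first, are these:

- The domains are real. Expect strong scores, coverage of most of the model, and often a signal peptide or membrane anchor. Keep them, using names such as "VWA domain-containing protein", and avoid transferring animal-specific GO terms.
- Repeats or biased composition are producing matches. Glycine- and proline-rich stretches can resemble collagen, and cysteine-rich ones can resemble EGF or laminin repeats. Suspect this when the HMMER bias is comparable to the score. Mask with segmasker and rerun, inspecting lost hits because masking also removes real repeats.
- The script is too permissive. HMMER reports hits up to an E-value of 10 by default. Use --cut_ga for Pfam, or start with a domain i-Evalue of 1e-5 for other libraries, and make sure --nonull2 is not set.
- Some sequences are contaminants, particularly if they came from field material. Look for near-identical animal matches and contigs with unusual GC content or read coverage, and remove those you confirm.

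The quickest way to separate these is to run the forty through InterProScan and BLASTP against nr. Confirmed domains with homologs in other diatoms, such as Phaeodactylum or Thalassiosira, are very likely real. Hits that vanish in InterProScan point to the script's thresholds or library, in which case rerun the whole proteome after fixing it, since plausible-looking annotations will be affected too.

For any important protein that remains ambiguous, predict the region's structure and search it with Foldseek. If that is also inconclusive, leave it as uncharacterized.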